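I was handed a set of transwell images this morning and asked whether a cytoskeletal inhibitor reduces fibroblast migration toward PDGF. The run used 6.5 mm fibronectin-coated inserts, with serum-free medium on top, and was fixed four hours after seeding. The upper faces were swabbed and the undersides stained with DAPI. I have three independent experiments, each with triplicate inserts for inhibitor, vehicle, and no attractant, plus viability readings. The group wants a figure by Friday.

My first question is whether the underside fairly represents the cells that crossed. It can fail to when an assay lasts a day or more, especially with serum in the upper chamber, because cells get through and later fall into the well. A cytoskeletal drug can add to that loss. In such a run I would want floor and floating counts too.

These inserts were fixed at four hours, though, with no serum on top. Fibroblasts have only recently reached the lower face by then, and they are spreading on an adhesive coating. The long incubation in which shed cells build up never happened. The ordinary underside count suits this experiment, and I have no reason to request a rerun.

Here is what I will do.

1. I will hide the group labels and check the images for torn membranes, poor focus, and patches the swab missed.
2. I will count nuclei with one threshold and size rule throughout, checking several images by eye.
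3. I will average the fields for each insert. To express that as cells per membrane, I will multiply by 0.33 cm² divided by the field area in cm².
4. I will confirm that PDGF drew more vehicle-treated cells across than medium without attractant did.
5. I will average the triplicates and compare inhibitor with vehicle within each experiment. My sample size is three, since fields and replicate inserts are not independent experiments.
6. I will look at the viability readings so that I do not mistake toxicity for reduced migration.

Friday's figure will show each experiment's values, with the inhibitor-to-vehicle ratio and its confidence interval. If counts fall while viability holds, I will report that the inhibitor reduced migration toward PDGF over four hours.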